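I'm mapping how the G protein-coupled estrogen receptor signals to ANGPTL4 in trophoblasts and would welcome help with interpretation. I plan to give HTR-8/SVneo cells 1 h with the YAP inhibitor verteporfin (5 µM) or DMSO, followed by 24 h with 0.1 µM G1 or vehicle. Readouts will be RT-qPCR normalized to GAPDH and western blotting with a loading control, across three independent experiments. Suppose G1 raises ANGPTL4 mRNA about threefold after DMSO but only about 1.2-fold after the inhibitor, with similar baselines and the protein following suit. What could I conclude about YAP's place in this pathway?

I start with what verteporfin does besides disrupting YAP–TEAD activity. It is a porphyrin photosensitizer, so hood or microscope light can make it generate singlet oxygen, and 5 µM for about a day can stress cells even with careful handling. Could that erase induction without involving YAP? The response above baseline falls by about 90%, and general damage on that scale would probably also disturb basal ANGPTL4, raw GAPDH threshold cycles or cell attachment. Similar baselines make gross toxicity less likely, although they cannot exclude a more selective effect on signalling. Since ANGPTL4 is a known YAP–TEAD target and G protein-coupled receptors commonly regulate YAP, I find the intended mechanism more plausible.

Then I think about harvesting. Residual verteporfin can cross-link proteins when lysates are handled in room light, making bands disappear while a loading control looks acceptable. That could substantially distort a blot, especially one for YAP itself. But an artefact in the protein lysate cannot explain lost mRNA induction in separately extracted RNA, so it would not overturn this result. I would still treat and lyse the cells under dim light.

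DMSO also has biological effects, but at a matched concentration of roughly 0.1% it cannot explain the difference, and G1 evidently works in its presence.

I would conclude that G1 induction of ANGPTL4 is largely verteporfin-sensitive, with the likeliest explanation being that it requires YAP activity. That does not yet place YAP downstream of the receptor, because it could be a necessary parallel input, nor does it distinguish YAP from TAZ or show direct transcriptional control. I would confirm the requirement with YAP siRNA, then look for early YAP Ser127 dephosphorylation and nuclear entry after G1, and check that GPER knockdown prevents them. YAP or TEAD occupancy at ANGPTL4 would then support a direct link.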